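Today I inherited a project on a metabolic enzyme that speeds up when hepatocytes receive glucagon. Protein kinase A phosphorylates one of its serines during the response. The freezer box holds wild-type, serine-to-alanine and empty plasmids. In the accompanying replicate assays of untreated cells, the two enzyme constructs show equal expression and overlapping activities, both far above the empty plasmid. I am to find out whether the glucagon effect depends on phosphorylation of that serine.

The natural first move is to compare the alanine mutant with wild type, with and without glucagon. Is there any reason to hesitate?

That comparison misleads when the substitution disables the enzyme, since something dead cannot respond to any hormone. This reportedly happens with alanine at PLD1 Ser-505, where glutamine keeps basal activity and is the useful replacement. If my site were untested, I would build both and choose from their resting activities.

But those measurements already exist for my alanine mutant. With expression equal and background well below the signal, (mutant − vector)/(wild type − vector) comes out at about one. The enzyme works at rest, so I have no need for a glutamine construct.

I will go ahead with the plasmids in the box, giving each vehicle or glucagon and recording absolute activity as well as fold change. Alongside, I will confirm that protein kinase A is activated and that phosphorylation falls in the mutant. If those checks hold and the rise disappears, I can read that as support for phosphorylation driving the response.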